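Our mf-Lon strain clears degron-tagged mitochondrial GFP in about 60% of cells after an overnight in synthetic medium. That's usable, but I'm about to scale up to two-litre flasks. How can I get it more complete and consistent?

If your strain is ade2, as W303 is, my best bet is that the overnights haven't spent long enough short of adenine. In that background mf-Lon clears tagged GFP only once adenine runs low and growth slows, for reasons that aren't known. I'd sort that out at 50 mL before scaling up. In order of likelihood:

1. Overnight cultures run out of adenine at different times. Use about 20 mg/L, with no extra. Inoculate from a fresh preculture at a fixed OD, say 0.05, sample at 12, 16, 20 and 24 hours, and harvest at the best point thereafter. For tighter timing, grow with 50 mg/L adenine to OD 1.2 to 1.5, wash, and resuspend at OD 3 in medium with 1% glucose and 0 to 2 mg/L adenine for about 4 hours. This may not help an adenine prototroph.
2. Plasmid loss or variable copy number leaves some cells short of protease, even under selection. If Lon is on a plasmid, integrate it. If it's already integrated, restreak and screen six colonies.
3. GFP synthesis outpaces the protease. Use a stronger promoter for Lon, such as TEF1, or a weaker one for GFP, and confirm that the cells still grow on glycerol.

Flow cytometry against no-protease and no-GFP controls is the quickest way to distinguish these. A separate, fully bright population suggests missing protease, which you can check by comparing selective and nonselective colony counts. One broad, shifted peak suggests timing or capacity.

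When scaling up, put no more than 400 mL in each two-litre flask, shake at about 200 rpm and use one batch of medium. Pilot one flask first, since aeration changes the timing, and confirm clearance by western. If it still plateaus, put GFP under a repressible promoter and shut it off a few hours before harvest.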